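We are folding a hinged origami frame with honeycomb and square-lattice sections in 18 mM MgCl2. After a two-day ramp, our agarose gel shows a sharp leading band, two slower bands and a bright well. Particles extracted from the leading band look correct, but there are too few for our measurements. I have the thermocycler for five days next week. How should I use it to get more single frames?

Gels like yours probably arise when frames finish folding early and then associate while they remain warm. Complex origami can fold in 1–4 hours over a few degrees, so five days could make matters worse.

Measure when your frames form. Place the usual mixture in a temperature-controlled fluorometer with excitation and detection both near 350 nm. Denature at 67 °C, then descend in 1 °C steps, recording for about 30 minutes each. Scattering rises as staples add mass to the scaffold, so the steps with large rises mark your window. Do not borrow another design's window, because yours could lie above 60 °C or in the mid-50s.

Program 15 minutes at 67 °C, followed by those steps alone. Allow 10–30 minutes where the signal plateaus quickly and about an hour where it keeps climbing. Then cool quickly to 4 °C.

The supporting evidence is qualitative, and scattering also counts aggregates. Run the product beside your old batch and image the leading band. If frames are incomplete, revisit the window and its dwells.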